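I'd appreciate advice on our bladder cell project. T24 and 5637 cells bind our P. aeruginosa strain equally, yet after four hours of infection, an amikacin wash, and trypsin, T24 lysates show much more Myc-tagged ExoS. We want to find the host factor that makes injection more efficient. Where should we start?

Your band arises from everything trypsin cannot reach: injected ExoS plus ExoS inside, or secreted by, internalized bacteria. Equal binding can conceal severalfold differences in uptake, and pooled CFU won't reveal them.

Start with matched slide infections. Label bacteria in one color before permeabilization and another afterward. Count internal (second color only) and external bacteria in roughly 150 cells per line across independent repeats. If the T24/5637 band ratio tracks the internal ratio, suspect uptake, although injection could also differ. If uptake is similar or negligible, pursue your injection factor.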